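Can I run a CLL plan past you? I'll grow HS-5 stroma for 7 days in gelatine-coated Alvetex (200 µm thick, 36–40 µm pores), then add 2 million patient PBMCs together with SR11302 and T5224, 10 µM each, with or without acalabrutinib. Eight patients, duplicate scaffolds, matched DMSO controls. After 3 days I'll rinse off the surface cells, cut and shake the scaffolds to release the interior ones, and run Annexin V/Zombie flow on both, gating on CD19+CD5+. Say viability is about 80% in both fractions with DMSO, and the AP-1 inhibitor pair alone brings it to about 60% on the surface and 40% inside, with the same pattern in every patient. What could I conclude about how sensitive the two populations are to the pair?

The 200 µm thickness is what I'd look at first, since a comparison between surface and interior depends on the drugs reaching both. But that is a short distance through a highly porous scaffold. Small molecules diffuse across it in minutes in water, and even if stroma, matrix and binding slowed them a hundredfold, they would take hours against your 3-day exposure. The direction settles it further. Poor penetration would spare the interior cells, yet those are the ones dying more, so any underdosing would mean you had underestimated the difference.

You could conclude that the interior CLL cells are more sensitive to the AP-1 inhibitor pair than the surface cells in this co-culture. Viability falls by 40 percentage points inside and 20 on the surface, which is a 50% versus 25% loss relative to the matched controls. Equal DMSO viability argues against the interior cells simply being less healthy or damaged by cutting and shaking.

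Average the duplicate scaffolds, normalise each fraction to its own DMSO control, and compare the fractions as eight patient pairs. The same direction in all eight gives a two-sided sign-test p of about 0.008.

That fits with cells in the stromal interior relying more on AP-1-dependent survival support, whether in the CLL cells themselves or through the stroma. I'd report it as about twice the loss of viability inside the scaffold after 3 days at 10 µM of each inhibitor.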